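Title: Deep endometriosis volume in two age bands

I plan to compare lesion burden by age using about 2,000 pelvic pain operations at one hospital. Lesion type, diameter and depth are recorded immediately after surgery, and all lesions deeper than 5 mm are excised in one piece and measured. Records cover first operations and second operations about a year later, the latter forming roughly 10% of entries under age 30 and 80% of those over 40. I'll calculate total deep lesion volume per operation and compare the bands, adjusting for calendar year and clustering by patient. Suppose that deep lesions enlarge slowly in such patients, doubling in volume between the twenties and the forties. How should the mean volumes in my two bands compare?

A first operation measures disease accumulated over many years. A second measures only what was missed or has regrown in the year since all identified deep lesions were excised, which should be little if growth is slow. This matters because second operations make up 80% of your older band and only 10% of the younger.

For a rough illustration, let first-operation volume be 1 unit in younger patients and 2 in older patients, with second operations finding a tenth as much. The younger mean is 0.9 × 1 + 0.1 × 0.1 = 0.91, and the older mean is 0.2 × 2 + 0.8 × 0.2 = 0.56. Second operations would need to find about a third of the original volume just to make the bands equal. Adjusting for calendar year and clustering by patient will not correct this imbalance.

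Restrict the comparison to first operations to see the doubling. As planned, the over-40 band will probably have the lower mean, roughly half to two-thirds of the younger band's, despite real growth.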